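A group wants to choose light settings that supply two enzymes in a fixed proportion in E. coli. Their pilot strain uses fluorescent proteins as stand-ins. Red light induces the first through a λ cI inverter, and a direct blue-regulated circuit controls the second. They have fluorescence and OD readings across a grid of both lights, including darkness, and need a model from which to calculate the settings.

The usual first model multiplies the second circuit's blue response by a burden penalty that grows with the first output. That model can only predict a fall under red light.

Consider how the readings arise. The inverter holds its output off by making cI, which can also depress circuits without a designed cI target. At fixed, permissive blue light, write background-corrected partner fluorescence per OD as

P = P₀ × S × B,

where P₀ is undisturbed expression, S is the fraction surviving repressor effects, and B is the fraction surviving burden. Dividing output-on by output-off readings gives

R = (S_on / S_off) × (B_on / B_off).

Switching on lowers cI and adds load, pushing the first factor up and the second down. Thus R above one suggests suppression, below one suggests burden, and near one may conceal both.

Tabulate expected cI in each condition, calculate R, and repeat without the inverter. Losing the red dependence implicates the inverter, though burden is unmatched. Evidence is limited, so choose settings from the measured two-light grid, then recheck with the real enzymes, whose burden may dominate.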